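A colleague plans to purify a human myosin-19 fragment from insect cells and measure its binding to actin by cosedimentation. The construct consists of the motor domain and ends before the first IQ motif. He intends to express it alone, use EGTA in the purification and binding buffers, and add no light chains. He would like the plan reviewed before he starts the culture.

Check the construct boundary first: this fragment has no IQ motifs, so it has no lever-arm sites for calmodulin to fill.

Truncated myosin-19 that retains those motifs is different. Its heavily washed EGTA pulldowns enrich RLC12B but miss calmodulin, which a parallel calcium pulldown reveals. Full gliding speed in EGTA then takes added calmodulin (4 µM works), without extra RLC12B, which slows it.

Those precautions concern sites that his protein lacks. I would approve purifying it and measuring actin binding without light chains, as proposed.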